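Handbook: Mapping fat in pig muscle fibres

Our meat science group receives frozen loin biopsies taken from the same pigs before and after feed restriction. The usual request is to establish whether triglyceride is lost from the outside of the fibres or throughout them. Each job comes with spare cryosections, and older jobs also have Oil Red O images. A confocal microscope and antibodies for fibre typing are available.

Never assign a location to lipid loss from Oil Red O alone. It can miss half the droplets or more and may stain membrane lipids, making widespread depletion look peripheral. Agreement among animals cannot exclude a bias present on every slide.

1. Label fixed sections for fibre type and laminin, then stain with BODIPY 493/503 for 20 minutes in darkness. This step matters most, because it can reveal central losses that Oil Red O misses. Mount paired biopsies together so that they share staining conditions.
2. Excite at 488 nm and record the emission window, since it affects what is detected. Collecting 570–650 nm, above the green peak, has been proposed to favour triglyceride.
3. Image within about a day. With storage and repeated imaging, droplet counts can drop even while area holds steady.
4. Separate the centre from peripheral bands of both 2 µm and 5 µm. The narrower band may better represent subsarcolemmal lipid.
5. Calculate 100 × stained area / region area with uniform thresholds. Report droplet density and size too. Test the region-by-time interaction, because significance in only one region does not establish a regional difference.
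6. Begin with at least 13 fibres per type per biopsy, since fibres vary. Repeatedly subsample a larger pilot set to find where means stabilise.
7. Measure the same fibres across serial sections to gauge technical noise. Your effect should exceed the coefficient of variation, 100 × SD / mean. Expect roughly 5–10%.

If neither restaining nor electron microscopy is possible, report staining changes, state that central loss may have been missed, and make no claim of preferential peripheral use. Whole-fibre trends are less affected, although absolute values depend on the dye.

This guidance rests on limited human evidence, and BODIPY is not proven unbiased. Check it in pigs by comparing dyes on adjacent sections, ideally alongside electron microscopy.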